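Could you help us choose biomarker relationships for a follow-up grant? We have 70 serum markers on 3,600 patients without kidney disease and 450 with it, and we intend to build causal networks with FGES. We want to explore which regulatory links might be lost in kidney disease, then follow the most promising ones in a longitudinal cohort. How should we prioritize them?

Bootstrap both groups at their full sizes, and rank links by their frequency in the disease-free graphs minus their frequency in the kidney disease graphs. Your "lost" links are unique to the larger group, where shrinking it to match doesn't improve ranking by AUROC. That holds for artificially introduced differences but is unproven between real patient populations, so compare both approaches on realistic simulations with 3,600 and 450 patients.

A high scorer may just be a weak shared link missed in the kidney group. Unless the simulations favor matching, shortlist from the full-size ranking and budget for confirmation.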